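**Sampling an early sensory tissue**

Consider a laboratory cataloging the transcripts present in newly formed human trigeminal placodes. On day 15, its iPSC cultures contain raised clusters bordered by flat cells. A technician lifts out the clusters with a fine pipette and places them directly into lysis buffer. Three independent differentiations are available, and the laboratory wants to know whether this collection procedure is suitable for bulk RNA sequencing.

Manual picking is the usual way to enrich placodes, and its weakness is that it changes what they later become. When cultured without the adjacent flat cells, they lose CGRP and develop into non-peptidergic neurons, probably for lack of a local signal. Laboratories seeking CGRP-secreting neurons therefore passage both populations together, using Accutase, Matrigel, forskolin-containing medium and a density of 200,000 cells/cm².

That change of fate requires continued growth after separation. Here the clusters keep their neighbors until moments before lysis, so they have no opportunity to develop differently. Picking is the right procedure, and harvesting the full dish would only dilute placode RNA with transcripts from other cells.

The technician should work quickly, apply consistent selection criteria and carry over as little of the border as possible. After extraction, check RNA integrity and prepare libraries normally, treating each differentiation as one replicate. Report the profiles as those of day-15 placode-enriched tissue. Any CGRP or TRPV1 expression at this age leaves the eventual neuronal subtype undecided.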